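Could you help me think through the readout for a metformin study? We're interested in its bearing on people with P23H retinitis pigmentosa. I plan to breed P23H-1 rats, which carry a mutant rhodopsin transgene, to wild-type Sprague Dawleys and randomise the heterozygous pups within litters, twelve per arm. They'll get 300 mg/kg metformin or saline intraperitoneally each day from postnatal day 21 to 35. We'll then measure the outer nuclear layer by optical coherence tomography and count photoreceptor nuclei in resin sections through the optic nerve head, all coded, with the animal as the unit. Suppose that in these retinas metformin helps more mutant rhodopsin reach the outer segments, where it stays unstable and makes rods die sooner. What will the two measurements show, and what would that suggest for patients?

Let's start with the mutant rhodopsin. We make it in the rod inner segment, where much of it is normally held in the ER and degraded. With metformin, we divert more into the outer segment. Some leaves when discs are shed, but by our supposition enough stays to destabilise them and kill rods sooner. Those rods' nuclei condense, fragment and are cleared, which removes material from the outer nuclear layer.

Could dead rods be left behind and hide that loss? OCT would include their remains, along with any swelling or invading microglia. But these would have to replace most of the missing volume, and clearance takes hours to days against a fortnight of treatment. In resin sections we can also exclude pyknotic nuclei and count intact ones. Processing shrinks the tissue, so we shouldn't expect identical thicknesses from the two methods, but matched positions in both arms should give the same ordering. Surviving cones are too few to conceal much rod loss.

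Next we ask whether enough rods remain to show a difference. P23H-1 degenerates quickly, and some loss precedes our first injection. To erase the effect, though, the saline retinas would need to be nearly empty by day 35. We expect several rows of nuclei at that age, so there is room to lose more.

We should therefore see a thinner outer nuclear layer and fewer photoreceptor nuclei with metformin than with saline. For patients, that would suggest that improving P23H trafficking without stabilising the protein can do harm, and it would argue against trying metformin as a treatment for this disease. We would not have shown that ordinary oral doses accelerate human degeneration, since we used high injected doses in young transgenic rats. It would justify studying patients already taking metformin, but not stopping their diabetes treatment on this evidence alone.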